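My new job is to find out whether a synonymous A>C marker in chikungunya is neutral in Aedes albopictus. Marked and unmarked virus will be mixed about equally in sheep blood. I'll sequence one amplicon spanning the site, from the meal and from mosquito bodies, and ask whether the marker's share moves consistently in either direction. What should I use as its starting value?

Normally I'd take the meal's reads at face value, which can mislead when diversity is the measure. Some chikungunya batches in sheep blood yield extra rare G>U calls, so a diversity baseline needs all twelve substitution types compared across meals and co-sequenced mosquitoes. But I'm following a single A>C change starting near one half, and scattered rare calls at G positions can't materially move that. I'll divide C reads by A plus C reads at the marker and use the meal's value directly.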